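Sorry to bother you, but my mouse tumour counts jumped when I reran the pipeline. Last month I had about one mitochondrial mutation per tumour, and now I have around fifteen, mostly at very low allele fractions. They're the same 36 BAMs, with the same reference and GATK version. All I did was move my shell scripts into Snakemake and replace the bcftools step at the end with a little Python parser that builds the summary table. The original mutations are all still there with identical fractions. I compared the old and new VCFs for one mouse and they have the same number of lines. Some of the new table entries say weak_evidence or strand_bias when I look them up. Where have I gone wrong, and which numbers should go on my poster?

Your new parser is almost certainly ignoring the FILTER column. GATK's FilterMutectCalls labels failed calls with tags such as weak_evidence and strand_bias but leaves them in the VCF, and your old bcftools step probably removed them with something like -f PASS. That explains why the VCFs are the same length while the table has grown. Last month's numbers, about one mutation per tumour, are the ones for your poster.

To confirm it, run your old bcftools command on the new VCF for the mouse you already checked. You should get exactly last month's list. Read that command closely too, because any -i or -e expression, region restriction or normalisation also needs carrying over, including allele fraction and depth cutoffs.

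The simplest fix is to put that command back as its own Snakemake rule and let Python build the table from its output. If you would rather filter in Python, keep only PASS records, but check how your library represents them: cyvcf2 returns None for a passing record, for example. Take care with sites that have several alternate alleles, since each has its own fraction and a record can pass while one allele fails, as shown in AS_FilterStatus.

Then regenerate the table, using --forcerun on that rule, and compare all 36 tumours with last month's by sample, position and allele. If a few extras survive, look for a missing cutoff or a list of excluded sites. If the old command itself gives different results on the new VCF, compare the GATK command lines recorded in the two headers, particularly mitochondria mode and the filtering options. Keep one mouse's old output as a test for future pipeline changes.

On the poster, state that you counted PASS calls and give your minimum allele fraction. A few rejected calls may be real, but these data can't separate them from noise, and there is no need to redo the variant calling.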